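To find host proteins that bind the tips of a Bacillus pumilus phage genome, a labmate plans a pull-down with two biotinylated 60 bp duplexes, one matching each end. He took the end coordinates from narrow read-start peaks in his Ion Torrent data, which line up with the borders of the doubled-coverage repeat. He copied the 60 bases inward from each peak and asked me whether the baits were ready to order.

The order should wait, because a bait might contain none of the real tip. In these libraries, a convincing peak can lie about 75 bp inside the terminus, which exceeds his whole bait length. Matching coverage offers no protection, since DNA missing from the library shifts both features equally. One bait could also be correct and the other internal, creating an apparent biological difference between the ends.

He should first locate each tip by run-off Sanger sequencing of DNA extracted from virions. Each primer belongs inside the repeat, 150–250 bp from its peak and pointing outward, and each read must extend well beyond that peak. He should find where the signal falls by about half with an extra, untemplated A. The preceding base is the terminus, and the bait should run 60 bp inward from there, excluding that A.

Simply sliding the baits outward by 75 bp could spoil a correct one, and the size of the error is poorly established. Until he has both traces, his coordinates remain approximate and his repeat length is a likely minimum.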